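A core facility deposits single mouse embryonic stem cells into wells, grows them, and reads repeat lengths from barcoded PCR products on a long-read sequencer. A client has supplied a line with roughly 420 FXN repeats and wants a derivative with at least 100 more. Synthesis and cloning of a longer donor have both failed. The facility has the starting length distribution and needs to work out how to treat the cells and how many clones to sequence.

Each clone records how its founding cell repaired the locus. A longer allele appears only if repair added repeats, plausibly through misaligned copying. The yield is therefore the number of clones, N, multiplied by the probability of expansion, p.

The choice of enzyme matters most because it sets p. A nickase is attractive for sparing the flanks, and it works at C9orf72. At FXN, for unknown reasons, its p may be near zero, which extra sequencing cannot remedy. An adjacent double-strand break gives a p of about 0.03, with gains of roughly 100–240 copies, while most tracts keep their length.

If clones are independent, the probability that none has expanded is (1−p)^N. Setting this to 0.05 and taking logarithms gives N = ln(0.05)/ln(1−p). About 100 clones suffice at 3%, and about 300 at 1%. The procedure follows from these figures.

1. Choose one guide cutting unique sequence about 15 bp from the repeat, piloting both sides if possible.
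2. Complex 120 pmol of wild-type Cas9 with 230 pmol of guide RNA, and electroporate two million cells without donor or selection.
3. Let the cells recover on feeders for two days, then deposit enough to obtain 200–300 clones. Subclone untreated cells too.
4. Amplify across the tract from each clone and from parental DNA. A barcode without reads may reflect a deleted primer site, so it does not count as an expansion.
5. Use the long reads to establish length, purity and mosaicism.
6. Inspect both flanks for the small indels that cutting usually leaves. Retain cut but unexpanded siblings as controls, and recheck the guide site before another round.

The value of p is poorly established, and not all laboratories see the same behavior. Estimate it from the first plate and recalculate N before sequencing the rest.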